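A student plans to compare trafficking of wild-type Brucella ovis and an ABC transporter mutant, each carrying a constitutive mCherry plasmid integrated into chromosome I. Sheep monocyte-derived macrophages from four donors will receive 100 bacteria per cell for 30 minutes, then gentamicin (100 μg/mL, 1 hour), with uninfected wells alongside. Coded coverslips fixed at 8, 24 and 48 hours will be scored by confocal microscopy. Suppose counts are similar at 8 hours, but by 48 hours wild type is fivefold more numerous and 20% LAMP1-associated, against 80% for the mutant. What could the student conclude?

The first question is whether mCherry distorts the comparison. A single chromosomal copy usually imposes a modest burden, and both strains carry it. To create this result, it would have to harm the mutant selectively and substantially. Similar counts at 8 hours and successful accumulation of tagged wild type give no reason to suspect that.

Gentamicin could also matter, because it slowly enters macrophages by pinocytosis. However, one hour of exposure is brief beside a 48-hour infection, and both strains receive it. Extracellular regrowth after its removal would have to supply much of the fivefold excess, which is unlikely for a slow, fastidious organism when only bacteria inside cells are scored. Although 100 bacteria per cell is a large dose, only a fraction will enter in 30 minutes, and the matched early counts argue against unequal uptake.

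Fluorescence can outlast bacterial viability, so some mutant bacteria in lysosomes may already be dead. That would tend to understate the difference in live numbers, while raising the mutant's LAMP1 score. The rates themselves are plausible: a fivefold gap is about 2.3 doublings over 40 hours, easily produced by delayed wild-type replication, mutant clearance or both. In relative units, 500 wild-type bacteria would comprise 100 LAMP1-positive and 400 negative, while 100 mutants would comprise 80 and 20. The difference thus lies mostly in the LAMP1-negative population, as expected if bacteria multiply after leaving that compartment.

The student could conclude that the mutant establishes early infection comparably but is defective in later intracellular survival or multiplication, remaining largely in late endosomal or lysosomal compartments while wild type mostly excludes LAMP1. This supports a role for the transporter in reaching or maintaining the replicative niche. It does not show whether altered trafficking causes poor survival or follows from it. Complementation would secure the attribution to the transporter, and viable counts would help separate killing from stalled growth.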